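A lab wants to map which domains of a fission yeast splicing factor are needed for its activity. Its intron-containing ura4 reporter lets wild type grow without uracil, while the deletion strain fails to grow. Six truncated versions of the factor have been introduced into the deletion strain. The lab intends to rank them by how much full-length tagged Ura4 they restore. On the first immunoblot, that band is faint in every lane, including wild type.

**1. Can this blot rank the truncations?**

No. Cells can grow on less Ura4 than a blot detects. A reporter weak enough to stop the deletion strain may barely splice in wild type, so full rescue and no rescue look alike.

**2. Which reporter should supply the ranking?**

Find it by titration. Try branchpoint to 3′ splice site distances such as 12, 16, 21 and 30 nucleotides, without creating a nearer acceptor. Test each in wild type and the deletion strain by growth, RT–PCR and blotting. Rank the truncations on an intermediate construct whose band is strong in wild type and clearly reduced in the deletion, even if both grow with it. Keep the weak construct for scoring rescue on plates.

**3. What must be checked before calling a domain dispensable?**

Wild type and the deletion must be clearly separated on that same blot. Include the efficient construct to confirm detection, and use an N-terminal tag to look for truncated Ura4 as evidence of expression. Matching a nearly blank wild-type lane does not demonstrate rescue.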